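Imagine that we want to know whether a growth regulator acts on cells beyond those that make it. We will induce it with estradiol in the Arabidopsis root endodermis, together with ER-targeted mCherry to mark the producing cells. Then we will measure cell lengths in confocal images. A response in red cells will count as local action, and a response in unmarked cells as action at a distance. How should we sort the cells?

Sort by redness, and you could mistake action on neighbors for local action. With one inducible ER-mCherry cassette, neighboring root cells acquire a weak nuclear and cytoplasmic halo, so you might label them producers. Free mCherry probably moves, but that is untested. ER-targeted CFP is detected only in source cells, although its sensitivity may differ. So drive CFP from the same promoter, pick a line where it induces clearly, and image wild type at identical settings. Before comparing any lengths, assign to your producer group only cells with clear ER signal above background.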